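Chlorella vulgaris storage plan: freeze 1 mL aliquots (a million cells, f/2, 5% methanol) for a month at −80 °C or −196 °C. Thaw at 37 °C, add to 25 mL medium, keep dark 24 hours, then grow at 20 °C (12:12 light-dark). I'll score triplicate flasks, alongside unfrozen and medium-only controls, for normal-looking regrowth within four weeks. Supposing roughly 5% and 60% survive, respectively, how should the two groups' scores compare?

The two groups should score the same, most likely with three of three flasks regrowing, just like the unfrozen controls. The medium-only flasks should stay clear.

At 5% survival, a −80 °C aliquot still delivers about 50,000 living cells, compared with 600,000 from −196 °C. That twelvefold gap is only about 3.6 doublings. Assuming roughly one doubling every one to two days, the −80 °C flasks will turn green about four to seven days later, perhaps with some extra recovery lag. Even from 2,000 living cells per mL, reaching a million per mL takes only nine doublings, or roughly 9–18 days. Both groups therefore have time to look normal within four weeks, and the score would hide the death of 95% of the cells at −80 °C.

This test tells me whether a culture can be recovered. To compare survival, I should plate dilutions soon after thawing and count colonies against a pre-freeze sample, or use a most-probable-number dilution series. Counting cells in the flasks daily would also reveal the delay.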